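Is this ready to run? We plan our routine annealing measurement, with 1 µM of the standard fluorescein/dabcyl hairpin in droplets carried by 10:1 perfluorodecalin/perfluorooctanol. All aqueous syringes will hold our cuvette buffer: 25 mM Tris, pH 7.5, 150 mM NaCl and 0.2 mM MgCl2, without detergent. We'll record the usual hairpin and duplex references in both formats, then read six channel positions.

Borrowing a bulk recipe for tiny compartments always makes me pause, because the added surface can make a previously unimportant condition matter. This hairpin's decay becomes distorted in these droplets, probably through the oil interface, even when cuvette readings look fine.

That problem needs low salt, however. Your cuvette buffer already contains 150 mM NaCl, the level at which droplet and cuvette decays agree for this probe and carrier. Since every syringe holds it, mixing can't lower the concentration.

Go ahead as written, with no added detergent or extra salt. Convert each position to time using the measured droplet speed, and fit the decays with your hairpin and duplex references held fixed.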